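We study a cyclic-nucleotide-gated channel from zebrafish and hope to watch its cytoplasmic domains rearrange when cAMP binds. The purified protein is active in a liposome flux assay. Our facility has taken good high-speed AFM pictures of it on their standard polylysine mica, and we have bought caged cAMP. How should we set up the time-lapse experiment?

Choose the support first, because the grip that gives good pictures can make a working channel seem unresponsive. Try bare mica exposed to 1 M KCl for 30 minutes, then rinsed into imaging buffer. Scan before and during uncaging, allow the channels to drift, and regain detail by averaging about ten aligned particles at each time after release. This advice comes from P2X4 and may not transfer, so compare surfaces and keep the weakest that allows imaging. If responses lag, revisit attachment before increasing cAMP. Use a supported bilayer if channels detach or need lipids.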